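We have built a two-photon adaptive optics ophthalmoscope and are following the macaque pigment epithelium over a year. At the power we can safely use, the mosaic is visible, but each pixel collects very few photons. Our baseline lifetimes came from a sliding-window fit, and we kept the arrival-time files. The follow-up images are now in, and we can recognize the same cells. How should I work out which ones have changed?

Reprocess both visits with one histogram per cell. In dim retinal data, pooled fits tend to give longer lifetimes than window fits, possibly by revealing the poorly sampled slow tail. Switching methods only at follow-up could therefore imitate a biological change.

Register the visits, outline complete cells, drop one-pixel borders and sum the raw decays. Require 300 photons, fit two exponentials by maximum likelihood, and take τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.

Judge each cell's change by its phasor, since individual fit components stay unreliable after pooling. From the histogram h(t), calculate g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times your pulse rate. Correct for each session's instrument response, and compare changes against the scatter between closely spaced repeat recordings.

Reports of the offset are mixed, so measure it on your instrument by analyzing the baseline both ways. Thin the pooled histograms to window-level counts and try Bayesian fitting too, because both photon count and estimator can alter its size.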